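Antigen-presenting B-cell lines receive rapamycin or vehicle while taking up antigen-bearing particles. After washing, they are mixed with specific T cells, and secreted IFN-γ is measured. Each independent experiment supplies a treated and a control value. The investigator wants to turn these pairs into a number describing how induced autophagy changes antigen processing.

IFN-γ records every effect of a drug on the coculture. Suppose treatment multiplies the response by U through uptake, P through processing and G through general effects. The drug/vehicle ratio is then

R(particles) = U × P × G.

This ratio alone cannot isolate P. Rapamycin can push G below one despite washing and apparently normal viability, uptake and surface MHC-I, so expect a net decline even with autophagy induced.

Minimal peptide bypasses particle uptake and processing, giving R(peptide) = G. If G is the same for both antigens, then

D = ln R(particles) − ln R(peptide) = ln U + ln P.

Therefore, run both antigens with vehicle and every dose, at similar, subsaturating responses, because saturation can hide G. Calculate D per experiment and test its mean against zero. Falling ratios with D near zero point to G. Since U survives the subtraction, measure labelled-particle uptake before assigning a nonzero D to P.

Support for the decline is narrow, so check R(peptide) in a pilot with your own cells.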